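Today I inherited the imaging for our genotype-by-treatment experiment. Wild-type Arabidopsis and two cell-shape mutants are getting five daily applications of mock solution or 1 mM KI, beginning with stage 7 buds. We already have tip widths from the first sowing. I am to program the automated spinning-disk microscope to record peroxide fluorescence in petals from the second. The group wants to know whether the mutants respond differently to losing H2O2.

I should program two assays, dihydroethidium (DHE) for superoxide and CM-H2DCFDA for H2O2, on sibling petals from every combination. Days of KI tend to push the superoxide signal up in mature petals as peroxide falls. With only the peroxide assay, I might call a mutant sensitive to H2O2 loss when it is responding to extra superoxide.

Exposure is my next concern, because an unattended run calibrated on mock could saturate the treated DHE images. I will set DHE exposure on the brightest KI petals and CM-H2DCFDA exposure on the brightest mock petals, preview everything else, and turn off automatic adjustment. I also need buds given 5 mM n-propyl gallate, which should reduce DHE fluorescence.

All fields will come from the central adaxial blade at stage 14. Within each genotype and dye, I will compute (KI − background) / (mock − background). I anticipate values above one for DHE and below one for CM-H2DCFDA. Not every lab sees this pattern, so I will verify it on a pilot plate. If it holds, our comparison concerns sensitivity to a changed balance of oxidants.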